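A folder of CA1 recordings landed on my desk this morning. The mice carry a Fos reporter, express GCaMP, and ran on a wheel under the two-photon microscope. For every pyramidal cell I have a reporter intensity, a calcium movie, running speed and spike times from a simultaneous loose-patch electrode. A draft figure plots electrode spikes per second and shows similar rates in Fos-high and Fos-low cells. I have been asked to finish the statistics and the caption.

First I should check where the plotted rates come from. Comparing Fos groups in CA1 gets awkward when spikes are inferred from fluorescence, because induced cells have smaller calcium transients per action potential in slices. Had the figure used deconvolved movies, I would suspect that the tie concealed higher or differently patterned Fos-high firing.

These rates come from the electrode, though. An action potential is counted there regardless of how much fluorescence follows it, so that bias has no route into the figure. I have nothing to calibrate or rescale.

I'll do the normal analysis. After confirming that recordings are stable and spikes stand clear of the noise, I'll divide each cell's spike count by its recording time, treating running and rest separately. Then I'll estimate the group difference with a model that accounts for cells coming from the same mouse.

If that supports the draft, the caption will read, "Electrically recorded firing rates were similar in Fos-high and Fos-low cells." I'll include the confidence interval so readers can see how large a difference remains possible.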